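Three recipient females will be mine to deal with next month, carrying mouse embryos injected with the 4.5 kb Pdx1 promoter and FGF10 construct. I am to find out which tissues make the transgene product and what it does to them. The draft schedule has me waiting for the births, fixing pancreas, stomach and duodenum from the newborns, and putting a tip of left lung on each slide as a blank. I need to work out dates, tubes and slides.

The lung cannot be my blank. This construct is expressed there, and I should expect about every second founder to have overgrown, malformed lungs. If I used lung to set the staining background, I could tune away real signal. And since the trouble sometimes occupies just one lobe, a clean tip from the left would tell me little about the four lobes on the right.

The date has to move too. Founders can die around birth, so waiting risks losing the animals I most need. I'll dissect at E18.5, when I can look for big lobes and unusually wide gaps between terminal branches.

I want at least five transgenic embryos. Using 1 − (1 − p)^n with p at one half, five give me about a 97% chance of meeting the lung defect at least once. I'll ask now about a reserve injection session.

At the bench, I'll number each embryo, take tail for genotyping, and lift out the whole lung as well as the three digestive organs. I'll photograph it intact and then separate the lobes. That makes eight samples per embryo, each divided between a tube for RNA and a tube of fixative, so I need sixteen tubes plus one for the tail.

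FGF10 protein can travel, so staining will not tell me which tissue made it. For that I'll run transgene-specific RT-PCR with no-RT reactions, followed by in situ hybridization. Each block needs sections from several depths, or I could pass right by the single cells and little clusters that express most strongly. Co-staining with PDX1 can show overlap, though not how it arose.

My blanks will be the same tissues from nontransgenic littermates. Even a normal, unstained lobe from a founder might have been exposed days before.

I'm booking the dissection for E18.5 and labeling tubes for every lobe of every embryo.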